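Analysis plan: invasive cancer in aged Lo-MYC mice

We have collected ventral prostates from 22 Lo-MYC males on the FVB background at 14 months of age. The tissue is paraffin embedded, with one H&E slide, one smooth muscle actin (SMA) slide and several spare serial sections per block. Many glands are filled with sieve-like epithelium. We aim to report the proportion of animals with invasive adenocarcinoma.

The natural first choice is to count glands without an SMA ring as cancer. That would inflate incidence, because pre-invasive cribriform lesions often lose nearly all their muscle while keeping basal cells. We will therefore stain the spare sections for keratin 5, using benign glands as controls. Unequivocal carcinoma will require both infiltration of stroma or fat and complete basal cell loss, confirmed on another level. Small buds entering stroma will be reported separately as apparent microinvasion. We will seek them around cribriform glands without requiring prominent nucleoli, since they are less atypical than prostatic intraepithelial neoplasia.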